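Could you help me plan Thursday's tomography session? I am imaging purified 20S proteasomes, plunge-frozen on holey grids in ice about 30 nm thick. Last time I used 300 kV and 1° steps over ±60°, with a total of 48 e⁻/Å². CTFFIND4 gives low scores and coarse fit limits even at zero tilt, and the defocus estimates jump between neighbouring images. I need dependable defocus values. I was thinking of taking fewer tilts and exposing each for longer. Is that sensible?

Spectra like these arise when a small dose budget is divided among many views. Your 121 images each received about 0.4 e⁻/Å², so faint Thon rings can easily disappear into shot noise.

Longer exposures disappoint on cellular lamellae already receiving about 1–9 e⁻/Å² per image. There the untilted fit limit follows thickness, probably because defocus varies through the slab. Your ice is only 30 nm deep, so that spread is negligible for these fits. Go ahead with your plan.

1. On a spare hole with similar ice, record untilted images at 0.4, 1.5 and 3 e⁻/Å², using fresh neighbouring holes for repeats.
2. Motion-correct and fit them. Check that the rings become clearer and the defocus estimates agree, noting score and fitted resolution separately.
3. If they do, collect in 3° steps. That gives 120/3 + 1 = 41 images, or 123 e⁻/Å² in total at 3 e⁻/Å² each.
4. Inspect the first series for consistent defocus values, especially at high tilt, before queuing the rest.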